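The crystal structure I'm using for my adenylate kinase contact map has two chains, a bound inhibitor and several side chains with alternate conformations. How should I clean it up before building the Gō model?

Keep one protein chain, remove the inhibitor, waters and ions, and retain only the highest-occupancy conformation of each side chain. Adenylate kinase from E. coli works as a monomer, so contacts between the two copies are crystal packing and shouldn't enter the map. Use chain A unless the other has fewer missing atoms or clearly lower B-factors. Where occupancies tie, take conformer A consistently across the residue, since leaving both in can create spurious contacts.

With pdb-tools, you can do this by running pdb_selchain, pdb_selaltloc, pdb_delhetatm and pdb_tidy in turn. Convert any selenomethionines to methionine first so they aren't deleted, and rebuild missing heavy atoms with PDBFixer. Complete side chains matter even for a Cα model, because the contacts are usually defined from the atomic structure. I'd then count residue pairs with any heavy atoms within 4.5 Å and more than three positions apart in sequence. If you're using SMOG, take its default Shadow map instead.

The bigger decision is which state you want. An inhibitor such as Ap5A holds the LID and NMP domains closed, and deleting it leaves that geometry intact, so your model will favor the closed form. That's fine for studying the bound conformation, but for folding or dynamics of the free enzyme I'd start from an open structure. For E. coli, 4AKE is the usual open structure and 1AKE the closed one. To study opening and closing, build from the open form and add the contacts unique to the closed form with an adjustable strength, making sure the residue numbering matches.

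Before running, confirm the residue count (214 for E. coli) and that consecutive Cα atoms are about 3.8 Å apart. One distance near 3 Å just before Pro87 is a real cis peptide bond, so leave it alone. Expect roughly two to three times as many contacts as residues, and a short run at low temperature should keep the core folded.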